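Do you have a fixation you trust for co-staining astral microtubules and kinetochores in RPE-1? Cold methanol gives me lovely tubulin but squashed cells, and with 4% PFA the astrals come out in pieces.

I'd use warm formaldehyde with a little glutaraldehyde, in a microtubule buffer. Formaldehyde alone crosslinks too slowly to hold astrals well, especially if it is cool or made in PBS, whereas glutaraldehyde preserves them without methanol's flattening.

1. Make PHEM (60 mM PIPES, 25 mM HEPES, 10 mM EGTA, 2 mM MgCl2, pH 6.9). On the day, add 3% EM-grade formaldehyde, 0.1% glutaraldehyde and 0.2% Triton X-100, and warm it to 37°C.

2. Tip off the medium and add the fixative straight away, without a PBS rinse. Fix for 10 to 15 minutes. Handle one dish at a time on a warm block, because astrals start shrinking as soon as cells cool.

3. Rinse in PBS and quench autofluorescence with freshly dissolved 1 mg/ml sodium borohydride, twice for five minutes. Watch that the bubbles don't float the coverslips.

4. Wash well and block for 30 minutes in 3% BSA with 0.1% Triton.

5. Stain with DM1A anti-tubulin at about 1:500 and CREST serum at about 1:1000, overnight at 4°C. Follow with cross-adsorbed secondaries for an hour, putting the kinetochores in red or far red, where background is lower.

6. Mount in a non-setting glycerol medium with a thin spacer and seal the edges. Hardening mountants flatten cells too, so they may be part of your squashing.

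The main risk is that glutaraldehyde masks your kinetochore epitope. CREST usually copes, but outer kinetochore antibodies vary, so on the first run compare 0, 0.05 and 0.1% glutaraldehyde, with a methanol coverslip as your staining reference. Take the lowest concentration that gives continuous astrals.

If cytoplasmic haze hides the kinetochores, pre-extract for 30 seconds in warm PHEM with 0.5% Triton, accepting that you may lose a few astrals. If the antibody won't tolerate any glutaraldehyde, warm 4% formaldehyde in PHEM with Triton is the fallback, and it should still do better than PFA in PBS.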